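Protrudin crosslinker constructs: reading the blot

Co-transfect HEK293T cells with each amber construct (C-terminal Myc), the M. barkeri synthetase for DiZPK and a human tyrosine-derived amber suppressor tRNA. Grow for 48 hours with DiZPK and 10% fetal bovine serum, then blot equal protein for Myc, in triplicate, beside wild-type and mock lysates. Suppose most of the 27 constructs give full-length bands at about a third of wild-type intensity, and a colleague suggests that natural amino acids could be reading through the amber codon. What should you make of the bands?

A C-terminal Myc band shows that ribosomes passed the amber codon, but does not identify the residue inserted. Three routes compete to explain it.

The first is ordinary near-cognate readthrough, which typically yields roughly 0.1 to 1% of normal protein, occasionally a few percent. Bands at about 33% across most of 27 positions are some thirty to several hundred times the typical level, so this route is too weak.

The second is DiZPK incorporation. The M. barkeri enzyme is a pyrrolysyl-tRNA synthetase variant, which recognises the distinctive structure of pyrrolysyl tRNA. The tRNA supplied here derives from human tyrosine tRNA and lacks those features. Charging with DiZPK should therefore be negligible, however much is added and however long the cells grow.

The third is charging of that suppressor by the cells' own tyrosyl-tRNA synthetase. Changing the anticodon to read amber weakens recognition but does not abolish it, and such tRNAs are effective suppressors in mammalian cells, plausibly giving tens of percent of wild-type yield. Tyrosine is present at roughly 0.4 mM in DMEM and will not run out over 48 hours, so the serum contribution hardly matters. This route fits both the intensity and the success at most positions.

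The colleague is therefore very probably right: the bands are most likely protrudin with tyrosine at the amber site, and will not give diazirine crosslinks. Omitting DiZPK or the M. barkeri synthetase should leave them essentially unchanged, whereas omitting the tRNA should nearly abolish them. Wild-type and mock lanes cannot make that distinction. Check the tRNA plasmid sequence and, if it is as described, replace it with the cognate pyrrolysyl tRNA. Then repeat with and without DiZPK, accept constructs whose bands depend on it, and confirm incorporation at a representative site by mass spectrometry.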